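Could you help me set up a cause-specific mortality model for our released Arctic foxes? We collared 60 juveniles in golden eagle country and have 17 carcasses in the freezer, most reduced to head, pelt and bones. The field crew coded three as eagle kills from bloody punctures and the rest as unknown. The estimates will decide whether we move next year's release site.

Recheck the unknowns before modeling, because feeding erases wounds and eagle kills get undercounted. Open every mouth before skinning: a fox that bit back may still hold feathers. Photograph them and have them identified. Then skin the upper neck and shoulders, even when the skull is intact. Talon punctures with hemorrhage mean eagle predation. Eagle feathers in the mouth, with no other killer indicated, mean probable predation. Empty mouths exclude nothing, and feeding eagles can sever ribs. These signs have unknown error rates, so fit the model with and without probable cases.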